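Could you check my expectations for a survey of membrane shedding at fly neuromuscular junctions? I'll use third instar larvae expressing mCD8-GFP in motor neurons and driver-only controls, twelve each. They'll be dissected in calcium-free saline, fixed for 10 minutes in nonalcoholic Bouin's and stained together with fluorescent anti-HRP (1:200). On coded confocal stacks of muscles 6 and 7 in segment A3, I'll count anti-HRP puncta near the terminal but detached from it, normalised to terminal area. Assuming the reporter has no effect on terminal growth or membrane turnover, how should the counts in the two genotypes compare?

Let's suppose we finish with a convincing difference between genotypes, even though shedding is really the same. Coding the stacks protects the counting, so we work backwards to something already in the specimens.

Could the reporter make debris easier to see? It could if we counted GFP, but we count anti-HRP in both groups, stained together. GFP would have to contribute enough light to that channel to lift faint puncta over threshold. Acidic Bouin's tends to quench GFP, and with a spectrally separate anti-HRP label, that contribution should be negligible.

Going further back, could dissection or fixation tear off fragments that resemble shed membrane? Our driver-only controls wouldn't reveal that, because they receive the same handling. But to create a difference, handling would have to fragment one genotype more than the other, and with growth and membrane turnover unchanged, we have little reason to expect that. Calcium-free saline limits contraction, and prompt fixation stabilises the terminals. Any remaining fragments should add a similar background to both groups. That would matter if we claimed that every punctum was shed in life, but it doesn't alter the expected comparison. The terminal areas we divide by should also match.

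We should therefore expect about the same number of detached anti-HRP puncta per unit terminal area in both genotypes, within the scatter among larvae. Both should show some puncta, since normal terminals shed membrane and anti-HRP detects it with or without the reporter.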